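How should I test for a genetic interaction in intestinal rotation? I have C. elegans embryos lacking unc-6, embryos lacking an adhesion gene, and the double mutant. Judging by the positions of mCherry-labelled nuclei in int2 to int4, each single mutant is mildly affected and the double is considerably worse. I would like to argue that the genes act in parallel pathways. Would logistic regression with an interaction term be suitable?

Fitting those counts could give you parallel pathways that do not exist. Loss of unc-6 alone nearly abolishes int3 and int4 rotation, leaving almost nothing to enhance. It looks mild because nuclei can settle dorsally and ventrally while their cells remain left and right. Your double might differ only in nuclear positioning. The error is not known for each ring or genotype, so you need to measure again.

1. Put an intestinal membrane reporter and a contrasting general membrane reporter into all three mutants and wild type.
2. Collect confocal stacks about every eight minutes, beginning before rotation starts near 340 minutes. Score at roughly 395–440 minutes, before movement interferes, and verify this window in wild type.
3. Reslice across each ring. Orient yourself using four-cell int1 and germ-cell-associated int5, which both turn little. Set the midlines by the ventral neurons and the hypodermis between the dorsal muscle quadrants.
4. Check that int2 is a closed two-cell ring. Log three or four cells separately as failed intercalation. A normal count does not prove rotation.
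5. Make the decisive call from both boundaries between the cells. Rotation means that both moved the same way around the gut, leaving one cell roughly dorsal and one ventral. Boundaries near the midlines mean no rotation. Neither one shifted edge nor dorsal interdigitation is enough.
6. Record direction from the time series. Normally the turn is clockwise from the anterior, with the right cell reaching beneath the left dorsal muscles and the left cell crossing the ventral neurons. Without netrin, expect int2 to turn about a third of the time, usually backwards.
7. Compare each ring with stage-matched wild type, allowing for some incomplete controls, and confirm near-total int3 and int4 failure in unc-6. A kinked anterior lumen near hatching is supporting evidence. Do not apply these criteria to posterior rings.

Then model each ring separately. Where unc-6 already fails almost completely, an equally severe double cannot distinguish shared from parallel pathways.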